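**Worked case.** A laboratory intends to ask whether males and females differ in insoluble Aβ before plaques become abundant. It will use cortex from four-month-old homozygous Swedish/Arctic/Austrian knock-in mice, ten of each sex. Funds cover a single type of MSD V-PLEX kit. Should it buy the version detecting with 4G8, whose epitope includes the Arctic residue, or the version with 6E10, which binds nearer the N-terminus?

**Analysis.** One reagent faces a modified binding site, while its rival faces an unmodified one. Such a contrast looks decisive, but it bears on only one ingredient of sensitivity. Binding may survive the modification, and the assays may also differ in their blanks and in how much of the target is visible to them in tissue.

A buyer guided solely by the intact site would take 6E10. Any sensitivity forfeited would be costly in these young animals, since values crowded at the assay floor could make the sexes look alike.

**Recommendation.** The direction cannot be deduced and has to come from experience, which, although scanty, favours 4G8 in this material despite its mutated epitope. The explanation has not been established. The laboratory should therefore start with 4G8. It should homogenize in Tris-buffered saline, spin at 100,000 g for an hour, and extract the pellet for three hours in 5 M guanidine. Titration begins at 1:20, against standards containing 250 mM guanidine, with checks of linearity and spike recovery. Because absolute values may still be underestimates, the result is best given as a female-to-male ratio for each peptide.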